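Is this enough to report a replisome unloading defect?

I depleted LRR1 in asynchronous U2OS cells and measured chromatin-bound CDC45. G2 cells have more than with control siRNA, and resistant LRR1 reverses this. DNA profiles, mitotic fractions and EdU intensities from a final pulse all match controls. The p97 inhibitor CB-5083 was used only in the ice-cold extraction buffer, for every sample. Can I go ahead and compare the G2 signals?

Best answer: Yes, the ordinary comparison is appropriate. Matching profiles become misleading when living cells spend hours in a broadly acting drug. Six hours of p97 inhibition, for example, appears to stall all phases together, leaving the histogram intact and CDC45 sitting on unfinished forks. That design calls for labelling with EdU before treatment and following the labelled cells' DNA content.

Your cells met CB-5083 only during extraction, so it had no opportunity to alter their cycling. The perturbation in culture was LRR1 depletion, and your normal EdU intensities and mitotic fractions give no sign of a general arrest.

Apply the same G2 gate to every sample, selecting 4N, EdU-negative cells and excluding mitotic cells and doublets. Take the median background-corrected CDC45 signal for each condition in each independent experiment. Then compare control, depletion and rescue, using experiments as your replicates, and show the cell-cycle measurements alongside. A reproducible G2 excess that disappears on rescue supports your conclusion that unloading requires LRR1.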